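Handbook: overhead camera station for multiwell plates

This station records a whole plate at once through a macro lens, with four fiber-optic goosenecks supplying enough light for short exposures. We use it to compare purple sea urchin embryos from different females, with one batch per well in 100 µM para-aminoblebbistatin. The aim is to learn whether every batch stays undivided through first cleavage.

1. Prepare one foil-wrapped plate per time point, because the lamps reach every well. Despite the drug's reputed photostability, 5–7 minutes of intense white light can restart furrowing, and even allow division, without washout.
2. Frame and focus on a solvent-only plate, so that setup does not expose treated embryos.
3. Photograph each treated plate briefly in dim light, then retire it, since later furrows could reflect that exposure.
4. Compare a lit spare with a covered one at matching temperature, because the safe exposure for this station is unknown.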